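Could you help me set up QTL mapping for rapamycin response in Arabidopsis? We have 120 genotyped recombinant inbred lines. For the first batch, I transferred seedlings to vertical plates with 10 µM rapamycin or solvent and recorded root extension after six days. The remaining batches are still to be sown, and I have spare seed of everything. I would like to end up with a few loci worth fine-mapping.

The usual approach is to map the ratio of treated to control growth over six days, but that trait may contain little drug response. Rapamycin inhibition on plates can end after one or two days, possibly through precipitation. The remaining days compress differences between lines and can leave real loci undetected.

Settle the phenotype before mapping. This loss of activity is not widely documented, so pilot the parents and a few lines on your medium. Mark root tips at transfer and every 24 hours, scan on day six, and measure each segment. Calculate R as a line's mean treated growth that day divided by its own mean solvent growth that day.

If R drifts back towards 1, fix one early window for the whole population, probably days one and two, and repeat the first batch. Map the log of the treated-to-control ratio in that window, accounting for plate and batch, and keep recovery time as a separate measure. If inhibition persists evenly, your existing measurements can go straight into the mapping.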